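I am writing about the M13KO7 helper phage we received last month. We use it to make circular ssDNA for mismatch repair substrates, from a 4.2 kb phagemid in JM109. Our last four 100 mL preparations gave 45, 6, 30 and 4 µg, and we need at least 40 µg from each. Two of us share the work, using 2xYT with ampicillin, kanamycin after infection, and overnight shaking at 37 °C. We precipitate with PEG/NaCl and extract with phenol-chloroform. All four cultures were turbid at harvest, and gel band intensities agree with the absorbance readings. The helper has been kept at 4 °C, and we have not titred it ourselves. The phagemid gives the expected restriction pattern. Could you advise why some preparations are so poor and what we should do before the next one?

The likeliest cause is inconsistent infection, especially adding helper at different cell densities. Yield can track the number of cells initially infected, so infecting early or diluting afterwards may give little ssDNA. This varies between labs and strains, so check it in JM109. Overnight turbidity does not exclude poor infection, because a small infected minority can grow up in kanamycin. First check whether the poor preparations share an operator, starter colony, infection density or dilution step.

Next is loss of the F′ episome, which JM109 needs for infection. Maintain the strain on M9 glucose with thiamine and ampicillin, and start from fresh colonies. Third is losing the PEG pellet, which often smears along the bottle wall. Helper decay is less likely given your third yield, but titre it by plaque assay, since a marginal dose magnifies other differences.

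For the next preparation, grow the full 100 mL at 37 °C to OD600 about 0.6 and add 3 to 5 phage per cell, roughly 2 × 10⁹ pfu/mL. Leave for 30 minutes without shaking, shake for 45 minutes, then add kanamycin to 50 to 70 µg/mL. Grow overnight, without diluting, in a 500 mL baffled flask. Precipitate with 4% PEG 8000 and 0.5 M NaCl for an hour on ice.

To separate the causes, split one starter between you and plate dilutions on ampicillin with and without kanamycin just before adding it. Similar counts indicate good infection. Also infect small cultures at OD600 0.1 and 0.6 with equal phage per cell, and compare yields on a gel. Save supernatant before PEG too, as plentiful phagemid there points to recovery losses. If infection stays poor, switch to XL1-Blue, whose F′ is selectable with tetracycline.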